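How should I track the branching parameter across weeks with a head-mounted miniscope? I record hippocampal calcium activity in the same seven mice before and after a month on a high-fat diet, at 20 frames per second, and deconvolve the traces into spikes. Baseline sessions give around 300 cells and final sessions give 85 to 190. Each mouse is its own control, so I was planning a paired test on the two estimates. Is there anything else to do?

Yes, equalize the cell counts across sessions, because pairing does not remove a bias that grows as cells are lost. A miniscope watches a fixed subset of neurons and lumps their spikes into slow frames. Under those two conditions, multistep regression can lose its tolerance of subsampling and understate m, sharply below something like 100 cells. Your mice could appear to change even if the diet did nothing.

In every stationary session, sample many random sets of cells at a range of sizes. Sum each set into A(t), calculate the slopes of A(t+k) against A(t), and fit b·m^k using the same lags throughout. Graph m against size with the dates masked, and select a single size where the graphs flatten. Try 125 or above, although that guide rests on one model.

Run your paired test on the mean of repeated draws at that size, reporting any mice dropped because a session fell short. Since this safeguard is untested, see whether the result survives other sizes, including one that keeps all seven. If the graphs are flat throughout, you can keep every cell.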